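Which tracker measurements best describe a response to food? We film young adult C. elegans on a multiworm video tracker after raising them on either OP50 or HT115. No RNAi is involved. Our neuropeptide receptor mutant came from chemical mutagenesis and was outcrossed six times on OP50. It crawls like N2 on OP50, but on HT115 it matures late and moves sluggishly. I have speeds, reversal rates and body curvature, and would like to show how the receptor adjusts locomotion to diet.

Before choosing a measurement, establish that the receptor is responsible. A second mutation could produce this entire pattern. The strain RB2355 carries a background mutation in the copper importer gene *chca-1*, whose loss barely shows on OP50 but impairs movement and roughly doubles development time on HT115. Outcrossing on OP50 gives you no warning that you have kept such a mutation.

1. Obtain an independent receptor allele of comparable strength, ideally a CRISPR deletion in your N2 if yours is a null. This comparison matters most.
2. Put bleached eggs of both mutants and N2 on each pure diet. Even 1% OP50 in an HT115 lawn can soften the defect. Time growth to mid-L4 in three replicates of over 50 worms, allowing at least five days, then track adults at matched stages.
3. If only the old allele suffers, suspect its background. Switch alleles, or outcross again and establish several homozygous lines. A mutation at recombination fraction r survives n selected meioses with probability (1 − r)^n, so six leave about a 74% chance at 5 cM.
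4. Retest each line on pure HT115, keeping siblings on OP50. Keep those that carry the receptor allele and behave like the independent mutant. If all remain slow, linkage is still possible.
5. For persistent delay, try 10 µM copper chloride. Recovery suggests copper deficiency without identifying a gene. Map and sequence the cause, confirm it by transgenic rescue, and genotype both loci to select recombinants.
6. Set recording ages using the validated lines on unsupplemented plates.

The precedent is one gene in one stock, so your strain may be fine, and copper may be irrelevant. If both alleles are sluggish on HT115 and a wild-type receptor transgene corrects this, you have a real diet response, and speed is a sensible primary measurement.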